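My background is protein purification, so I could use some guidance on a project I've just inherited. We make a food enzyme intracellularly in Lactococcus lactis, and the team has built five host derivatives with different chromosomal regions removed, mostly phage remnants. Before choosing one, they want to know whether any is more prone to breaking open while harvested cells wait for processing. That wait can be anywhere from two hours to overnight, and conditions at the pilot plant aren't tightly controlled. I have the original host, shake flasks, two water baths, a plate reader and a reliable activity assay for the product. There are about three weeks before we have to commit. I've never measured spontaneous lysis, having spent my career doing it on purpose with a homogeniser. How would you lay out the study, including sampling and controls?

I'd mimic the hold and measure the percentage of product that leaks into the supernatant, since your activity assay captures that loss more directly than turbidity.

Use week one to practise on the parent, week two to compare all six hosts expressing the product in three independent runs, and week three to confirm the best two, ideally with pilot plant material.

- Grow, induce and harvest as the plant does, matching cell concentration and holding liquid. Record pH, because flask cultures acidify more than controlled fermenters.
- Split each harvest between baths at the typical plant temperature and 37 °C, with a portion on ice as a baseline. Removing phage DNA can make cells lyse more readily, but lysis at 30 °C or below may be too slow to show it. Leave out Triton X-100, the usual lysis accelerator, as it permeabilises membranes and can mask host differences.
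- Sample at 0, 2, 6 and 24 hours. Mix, read diluted OD600 as supporting evidence, then spin at about 5,000 g for ten minutes and assay the supernatant promptly. Don't freeze samples before spinning, as that breaks cells.
- Homogenise a portion at the start and end for total activity. Divide supernatant activity by the total, and compare increases from time zero.
- Hold cell-free lysate alongside, because enzyme inactivation can disguise leakage. If activity decays, check supernatants by SDS-PAGE.

Agree on an acceptable loss beforehand and compare each derivative with the parent within each run. A gap at 37 °C may not carry over to the plant, so recheck it at the warmest plausible holding temperature before rejecting a host. If all pass, choose on growth and recoverable yield.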